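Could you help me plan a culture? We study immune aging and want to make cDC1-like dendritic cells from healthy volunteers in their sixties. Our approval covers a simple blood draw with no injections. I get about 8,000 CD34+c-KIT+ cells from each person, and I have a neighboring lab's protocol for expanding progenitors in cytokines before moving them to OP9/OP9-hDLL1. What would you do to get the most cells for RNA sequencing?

I would drop the expansion stage and replace parental OP9, since both can fail your non-mobilized cells. The day before sorting, irradiate human marrow mesenchymal stromal cells at 16 Gy and OP9-hDLL1 at 30 Gy. Combine 2,250 and 750, respectively, in each round-bottom well. Add 1,000 fresh progenitors with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF, and harvest on days 14–21. Plan on about a hundredfold increase, ten times what mouse feeders give, with a larger cDC1-like share. Evidence is limited and other groups' results conflict, so split one donor between both feeder mixtures first.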